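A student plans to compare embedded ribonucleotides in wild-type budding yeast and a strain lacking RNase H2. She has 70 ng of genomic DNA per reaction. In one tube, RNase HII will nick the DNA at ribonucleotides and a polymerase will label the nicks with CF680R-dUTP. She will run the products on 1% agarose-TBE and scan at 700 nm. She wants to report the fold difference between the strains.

The scanner records all fluorescence at the genomic band's position, whether the polymerase put it into DNA or it arrived there some other way.

**1. Would a sharp band, well away from free nucleotide, demonstrate labeling?**

No. CF680R-dUTP carries fluorescent impurities, some of which migrate with DNA on these gels. The observation rests on limited experience, but it is consistent for this dye. Neither the identity of the material nor its share of the signal is established. Left uncorrected, background common to both strains raises their intensities and moves their ratio toward one.

**2. What should she do before loading the comparison?**

She should check each dye batch with an unpurified reaction containing DNA and the normal amount of dye but no polymerase, run beside her weakest sample. Anything fluorescing at or near the DNA in that lane is background.

With CF680R, she should routinely pass all stopped reactions, controls included, through P30 gel-filtration spin columns. A polymerase-free reaction that has also been through a column shows whether cleanup worked. If background persists, she should try a different batch or dye. Some Atto680-dUTP batches can be loaded directly, but that dye works with 100–500 ng of DNA. At 70 ng, the much brighter CF680R is the first to try, provided her weakest sample stands above background.

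**3. How does she obtain the fold difference?**

She prepares matched reactions with and without RNase HII for each strain. After cleanup and electrophoresis, she scans the dye, then stains the gel for DNA. Dividing each band's fluorescence F by its DNA signal D accounts for column losses. She then calculates:

R = (F/D with RNase HII) − (F/D without RNase HII).

This removes signal from existing nicks, along with any background that is equal in both normalized values. She should check linearity using mixtures of mutant and wild-type DNA, then report R(mutant)/R(wild type) from the column-cleaned reactions as a relative value.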